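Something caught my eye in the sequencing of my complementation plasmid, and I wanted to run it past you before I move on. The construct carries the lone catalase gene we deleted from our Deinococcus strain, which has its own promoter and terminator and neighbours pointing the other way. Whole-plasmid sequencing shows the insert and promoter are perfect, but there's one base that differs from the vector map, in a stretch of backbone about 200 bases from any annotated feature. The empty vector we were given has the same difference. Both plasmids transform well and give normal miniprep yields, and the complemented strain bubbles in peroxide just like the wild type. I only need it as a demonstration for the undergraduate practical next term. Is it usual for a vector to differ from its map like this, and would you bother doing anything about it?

Yes, it's very common, and I wouldn't do anything about it beyond making a note. Vector maps are often assembled from older sequences of the component parts, and plasmids also pick up the odd change as they pass between labs. Since the empty vector has the same base, the difference was there before you started and didn't come from your cloning.

Everything that matters for the practical checks out. The insert and promoter are correct, the difference is well away from any annotated feature, both plasmids transform and prep normally, and catalase activity is restored. Your empty vector is also a properly matched control, because it shares the same backbone. Just save the sequenced version as your working map, so the next person doesn't wonder about it, and freeze glycerol stocks of the strains along with some plasmid DNA.

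For the class, streak fresh plates about three or four days ahead, keeping selection on the plasmid strains, and give the students the wild type, the deletion with empty vector and the complemented strain side by side. A drop of 3% peroxide on a little growth smeared on a slide works well. Use a fresh bottle, since old peroxide gives disappointing bubbles, and have them pick cells with plastic loops or wooden sticks, as some metal loops can cause fizzing on their own.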